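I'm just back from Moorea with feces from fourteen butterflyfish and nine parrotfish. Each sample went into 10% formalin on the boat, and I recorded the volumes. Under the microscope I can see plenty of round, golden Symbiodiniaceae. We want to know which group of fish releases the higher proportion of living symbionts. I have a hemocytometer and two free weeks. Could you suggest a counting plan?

Your preserved samples should serve, because trypan blue reportedly still distinguishes Symbiodiniaceae after 10% formalin. Cells fixed alive stay golden-brown, and previously dead ones stain blue. Appearance alone would probably inflate both groups' values, since dead symbionts can look perfect.

The method has little validation, so first fix healthy and heat-killed symbionts and confirm that they stain differently after comparable storage. Then mix three parts homogenized, filtered feces with two parts 0.4% trypan blue, wait five minutes, and count. Calculate brown/(brown + blue) for each fish and compare the groups using those values.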